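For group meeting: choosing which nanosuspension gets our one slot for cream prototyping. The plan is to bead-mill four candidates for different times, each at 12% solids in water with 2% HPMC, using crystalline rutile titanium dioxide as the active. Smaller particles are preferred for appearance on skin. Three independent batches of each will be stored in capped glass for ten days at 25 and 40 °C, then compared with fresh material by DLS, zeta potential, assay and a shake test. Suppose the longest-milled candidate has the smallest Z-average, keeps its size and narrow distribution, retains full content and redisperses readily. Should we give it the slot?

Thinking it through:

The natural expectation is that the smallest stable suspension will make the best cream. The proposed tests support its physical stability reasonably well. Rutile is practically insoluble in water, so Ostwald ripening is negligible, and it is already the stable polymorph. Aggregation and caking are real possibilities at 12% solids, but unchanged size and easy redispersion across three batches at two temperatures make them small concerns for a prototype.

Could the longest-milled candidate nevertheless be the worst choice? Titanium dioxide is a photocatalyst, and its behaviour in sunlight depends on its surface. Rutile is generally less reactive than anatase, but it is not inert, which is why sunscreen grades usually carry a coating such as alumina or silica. However, all four candidates use the same powder, and behaviour in light is something to test in the cream itself, as prototyping normally would. Nothing given suggests that it should overturn this ranking.

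The question for this screen is whether the finest candidate could be deteriorating while its readings stay steady. With an appreciably soluble drug it could, because the smallest particles dissolve and feed a few large crystals that DLS overlooks and an assay still counts. That route needs dissolved material to pass between particles. Rutile supplies practically none in water with HPMC, at either 25 or 40 °C, so there is no reason to hold the decision for a crystal search or to favour a coarser grind.

The realistic failures remain aggregation and caking, which the sizing and shake test address across three independent batches. If the results are as described, the longest-milled candidate is both stable enough to develop and best suited to the desired appearance on skin. It should get the slot.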